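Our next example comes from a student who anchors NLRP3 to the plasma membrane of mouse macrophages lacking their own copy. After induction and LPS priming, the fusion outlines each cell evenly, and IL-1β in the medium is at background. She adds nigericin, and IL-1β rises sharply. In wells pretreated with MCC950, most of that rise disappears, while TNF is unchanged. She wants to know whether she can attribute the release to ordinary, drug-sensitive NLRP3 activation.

A hasty answer would throw out a good result merely because the protein carries an anchor. Remember when an added domain causes trouble for MCC950. The drug holds the NACHT domain closed, and a scaffold that crowds NLRP3 together probably loosens that closed state. You suspect this when a fusion forms puncta and releases IL-1β with no trigger. Such a construct can resist MCC950 despite an intact binding site, and you then need other inhibitors to find out whether NACHT is still involved.

Now look at her cells before nigericin. The protein is spread evenly, and the cells are quiet. The anchor has changed where NLRP3 sits without switching it on, and tethered constructs that still need a trigger are expected to stay sensitive.

So she analyzes the experiment as usual. At each dose, she divides IL-1β by the value for the same construct with nigericin and vehicle, then multiplies by 100. The steady TNF argues against a general loss of priming. Yes, she can report triggered, MCC950-sensitive NLRP3 activation.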